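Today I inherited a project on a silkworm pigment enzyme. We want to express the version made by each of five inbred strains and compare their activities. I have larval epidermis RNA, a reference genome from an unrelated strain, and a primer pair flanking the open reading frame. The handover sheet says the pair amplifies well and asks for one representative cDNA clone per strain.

What stands out is that every construct would depend on one forward primer, in strains whose upstream DNA nobody has read. Inbreeding does not exclude a duplicated first exon. Two copies with different 5′ UTRs could amplify so unevenly that my representative clone encodes the minor enzyme.

I will scan well upstream in the reference for exon copies, but whatever I find, all five strains get two non-overlapping 5′ UTR primers. One will sit beside the start codon and the other farther out, each in its own tube with the same reverse primer. I will clone all band sizes, read about a dozen clones per tube and compare the counts, keeping UTR and coding variants linked.

If both primers give one sequence and nothing else recurs except splice variants, I can build that construct. Otherwise, I will sequence the locus and its upstream DNA to place each form before choosing. Ranking their abundance would take 5′ RACE from a shared exon. I don't know how likely this is in silkworms, and agreement could still hide a very divergent copy.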